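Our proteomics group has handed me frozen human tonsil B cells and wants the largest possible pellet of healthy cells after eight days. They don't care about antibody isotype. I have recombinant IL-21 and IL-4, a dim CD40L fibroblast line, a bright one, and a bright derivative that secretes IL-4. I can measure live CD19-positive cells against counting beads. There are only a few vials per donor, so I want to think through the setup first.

Most people would reach for the bright, IL-4-secreting feeders and add IL-21, hoping to combine maximum activation with a survival factor. For blood B cells, that can be the worst choice. Feeders that secrete IL-4 can roughly halve the harvest, as little as 1 ng/mL of the cytokine can hurt viability, and high CD40L magnifies the harm.

My first choice is therefore the ordinary bright line with 10 ng/mL IL-21 and no IL-4. Only a need for IgE would make me accept the penalty, and then I'd use abundant dim feeders to protect first-week growth.

I can't assume tonsil behaves like blood, and even the blood evidence is narrow. I'll spend one vial from each of a few donors on the two non-secreting lines, each with zero or 1 ng/mL IL-4. Replicate wells will get 1,000 B cells and 4,000 feeders in shuffled positions.

On day eight, I'll plot every well's live count and viability, keeping the four groups apart. If IL-4 pulls the bright group down further than the dim one, the pattern carries over. Whichever condition reliably gives the most living cells gets the remaining vials.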